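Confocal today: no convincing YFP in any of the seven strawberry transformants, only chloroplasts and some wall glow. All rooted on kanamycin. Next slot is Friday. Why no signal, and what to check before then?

My best bet is that the YFP is too weak to see over strawberry's autofluorescence, through low expression or an unstable fusion. Next come a construct fault, then escapes or chimeras, although seven rooted escapes is unlikely.

Before Friday, check the reading frame and run YFP PCR and RT-PCR, with a no-RT control. No transgene or no transcript means screening more lines, provided the promoter is active in that tissue. If there's transcript, blot with anti-GFP, which recognises YFP. Agroinfiltrating Nicotiana benthamiana two or three days ahead also tests the construct.

On Friday, bring young root tips, which lack chlorophyll, plus wild type and a known YFP positive. Excite at 514 nm and collect around 520 to 550 nm. If you suspect turnover, pretreat some roots with 50 µM MG132 for four hours. If the YFP is fused to a regulatory protein, also try the tissue where its native gene is most active, as it may be more stable there.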